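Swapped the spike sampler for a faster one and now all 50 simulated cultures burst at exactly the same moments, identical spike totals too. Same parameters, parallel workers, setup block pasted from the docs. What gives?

Almost certainly every worker is using the same random numbers. The pasted setup block probably contains a fixed seed, such as default_rng(0) or PRNGKey(0). Alternatively, one generator is created in the parent process and copied, state and all, to each worker. Your old seeding may no longer apply, since the new sampler can have its own generator.

Remove the fixed seed and give each culture its own stream. In NumPy, call np.random.SeedSequence(master_seed).spawn(50) once in the parent, pass one child to each job, build default_rng(child) there, and hand that generator to the sampler. In JAX, split one key into 50 and keep splitting at each time step. If the sampler uses np.random under Numba, seed it inside a jitted function, because seeding from ordinary Python doesn't reach it.

To check, run two short simulations serially with different seeds. If they match, the sampler is ignoring or resetting your seed. If they differ but parallel runs match, look at the worker setup, and check that you aren't collecting the same output file or buffer 50 times. The old sampler will do while you track that down.

Seed by culture number and save the seeds with the results, so changing the worker count won't change the data. You'll need to rerun this batch, since it amounts to one culture.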